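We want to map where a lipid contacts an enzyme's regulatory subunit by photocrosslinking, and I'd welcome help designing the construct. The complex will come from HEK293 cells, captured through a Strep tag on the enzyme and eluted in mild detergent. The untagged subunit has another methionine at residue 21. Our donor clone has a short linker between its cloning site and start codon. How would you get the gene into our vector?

I would first consider that linker, because it is inherited DNA lying where translation gets started. Material in that position can change a protein's beginning without any coding error, probably by sending ribosomes to a later start. When the purification handle is on another chain, the altered protein can be recovered just as well.

For you, that could mean a subunit lacking twenty residues. Any contacts within them would vanish from the map, and if they help hold the lipid, labelling elsewhere could fall too. You might decide that the subunit has no binding site.

Even a few leftover bases can make the shortened form predominate in an otherwise normal complex. I can't predict whether your linker would, but omitting it is cheap. Transfer the gene by PCR, putting only a clamp, restriction site and Kozak element ahead of the unaltered coding sequence. In parallel, clone a version that begins at residue 21. The intended subunit should migrate as a single species roughly 2.2 kDa larger. Settle any doublet by mass spectrometry, and include the deletion in the crosslinking before trusting an absence of label.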